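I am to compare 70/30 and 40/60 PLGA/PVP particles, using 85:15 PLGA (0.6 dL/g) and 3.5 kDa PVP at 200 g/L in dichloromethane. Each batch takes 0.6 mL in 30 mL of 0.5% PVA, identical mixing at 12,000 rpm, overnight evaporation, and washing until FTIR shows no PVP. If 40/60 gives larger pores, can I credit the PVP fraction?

Leftover PVP could hide pores, but the FTIR endpoint covers that.

I also have a formation step with an adjustable drive, and overdriving those can degrade the product. Heat-triggered DNA replication in fly glands, for instance, is less synchronous after 37 °C than after 35 °C. My counterpart would be oil falling outside its window: at 80/20, pores stay submicron at 1%, below solvent saturation, peak at 2–2.5%, and dwindle from 3%.

However, 0.6 in 30 is 2%, precisely where extra PVP is known to enlarge pores with these materials. So yes, I can credit the PVP. I will run both batches as written and measure several particles from each by SEM.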